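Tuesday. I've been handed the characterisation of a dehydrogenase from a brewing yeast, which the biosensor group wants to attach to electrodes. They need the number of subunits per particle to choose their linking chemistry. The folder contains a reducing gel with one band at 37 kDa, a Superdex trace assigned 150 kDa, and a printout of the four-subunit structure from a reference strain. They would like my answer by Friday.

A protein's elution volume reflects its hydrodynamic size while it is being diluted on the column. So 150 divided by 37 doesn't settle this, however well four suits the printout. A compact or dissociating hexamer could land there, and so could a rapidly exchanging mixture.

What do I need first? I need the brewing strain's actual sequence, aligned against the crystallised one. A single extra cysteine could tie chains into pairs that assemble differently. That is probably unusual, but the reducing gel would have hidden it. I'll run lanes with and without reductant, and if I see a reducible band near 74 kDa, I'll compare native masses with and without DTT.

Then I need masses that don't depend on shape. I'll book mass photometry near 100 nM and native mass spectrometry from 0.2 to 20 µM, checking agreement at the low end and repeating after the dilutions have stood. Shifting proportions would mean equilibrium, while a fixed mixture would suggest trapping. Friday's answer must specify strain, buffer, concentration and redox state.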